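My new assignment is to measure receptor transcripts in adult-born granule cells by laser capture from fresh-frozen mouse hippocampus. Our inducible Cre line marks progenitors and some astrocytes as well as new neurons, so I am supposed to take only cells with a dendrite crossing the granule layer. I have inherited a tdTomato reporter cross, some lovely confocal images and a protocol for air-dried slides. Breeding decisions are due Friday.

Everything depends on seeing that dendrite on the capture slide. Those images came from fixed brains, whereas soluble tdTomato is likely to leak away once unfixed sections thaw and dry. If I needed only cell bodies, I would first try our mice with fresh embedding and sections kept frozen until rapid dehydration. Dendrite visibility is untested with that handling, though.

So I will cross to a Cre-dependent ChR2-YFP line. Attached to a multipass membrane protein, YFP keeps outlining cells through drying and solvents. I must check that no 2A or IRES separates the two, and adjust induction toward roughly 10% labeling.

I will cut at 10–12 µm, dry for five minutes, and run 75%, 95% and 100% ethanol for 30 seconds apiece, followed by a minute of xylene. Then I will promptly pick 100–300 somata per sample at 40×, lysing batches within the hour for pooling and amplification.

Support for retention is only qualitative, so one unfixed brain goes through everything first. ChR2 is also a working channel, so I should consider effects on my transcripts.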